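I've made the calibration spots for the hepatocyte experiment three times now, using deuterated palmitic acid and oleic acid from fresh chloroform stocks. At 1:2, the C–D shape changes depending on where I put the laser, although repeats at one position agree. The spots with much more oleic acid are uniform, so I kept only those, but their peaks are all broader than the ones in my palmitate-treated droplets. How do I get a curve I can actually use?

Switch to mixtures of the phospholipids DPPC-d62 and unlabeled DOPC, which mix more evenly and span ordered to fluid chains. Your 1:2 spots are probably separating into palmitic acid crystals and an oleic-rich liquid, so remaking them won't help. The uniform spots are fully liquid, which explains why their peaks are broader than those of your more ordered droplets.

1. Mix in chloroform at DOPC/DPPC-d62 ratios from 0 to 8 in steps of 0.5, and dry on calcium fluoride.
2. Measure about ten positions each, with the same temperature and settings as your cells, and confirm that they agree.
3. Subtract baselines and normalize to total C–D area over roughly 2000 to 2300 cm⁻¹.
4. Interpolate between ratios to make your curve, then fit each droplet to it with background and a linear baseline. Report the best ratio as an order index, since it doesn't measure composition.

First, overlay a few droplet spectra on ratios 0, 2 and 8 to check that the series suits hepatocytes. Palmitate-loaded droplets may resemble almost pure DPPC-d62. Report any that are narrower or peak at lower wavenumber as out of range.

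If there is a consistent mismatch, try deuterated tripalmitin as the ordered reference, since droplets are mostly triglyceride, and check it by overlay too. Failing that, report the width of the band near 2100 cm⁻¹, with the endpoints as daily checks.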